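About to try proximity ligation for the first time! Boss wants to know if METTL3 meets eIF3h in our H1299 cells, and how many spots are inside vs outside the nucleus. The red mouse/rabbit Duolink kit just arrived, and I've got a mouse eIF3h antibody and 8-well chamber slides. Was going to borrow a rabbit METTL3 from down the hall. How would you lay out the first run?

Check which METTL3 antibody you're borrowing, and ask for Proteintech 15073-1-AP. The common Abcam ab195352 stains nuclei well but can miss cytoplasmic METTL3 in fixed cells. That probably carries over to proximity ligation, so you could lose spots just where eIF3h is, and siRNA controls wouldn't warn you.

I'd use one slide to establish specificity. First, check both antibodies by ordinary immunofluorescence, expecting nuclear plus some cytoplasmic METTL3 and mainly cytoplasmic eIF3h. If METTL3 looks purely nuclear, blot cell fractions before trusting that. Use your staining dilutions for these eight wells:

1. Use both antibodies.
2. Duplicate well 1.
3. Use both at half concentration.
4. Use METTL3 antibody alone.
5. Use eIF3h antibody alone.
6. Use both after 48 to 72 hours of METTL3 siRNA, your best specificity control.
7. Use both after control siRNA.
8. Pair eIF3h with rabbit anti-eIF3b, if you can borrow it, as a positive control.

If siRNA must wait, use wells 6 and 7 for no primaries and another dilution. Every well gets both probes, so check that you have PLUS and MINUS, wash buffers and DAPI mountant.

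Fix at 50 to 70% confluence in 4% PFA for 15 minutes, permeabilise in 0.2% Triton for 10, block, and incubate with primaries overnight at 4°C. At 37°C in a humid box, allow 60 minutes for probes, 30 for ligation and 100 for amplification. Never let wells dry, as that creates background.

Take z-stacks of 50 to 100 cells per well at identical settings, ideally by confocal, with green phalloidin for outlines. Count against a 3D DAPI mask, because projections make spots above the nucleus look nuclear. Tell your boss that spots show proximity within roughly 40 nm, and follow up with co-IP.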